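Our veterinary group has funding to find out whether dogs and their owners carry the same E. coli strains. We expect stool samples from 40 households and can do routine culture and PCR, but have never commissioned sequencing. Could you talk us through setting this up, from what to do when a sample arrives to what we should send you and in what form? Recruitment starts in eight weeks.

I'd culture E. coli in your lab, bank several colonies per stool, and submit isolates for short-read whole-genome sequencing, since PCR alone cannot establish strain sharing. Apply for human and animal ethics approval now, as it is the likeliest delay. Ask households to collect owner and dog samples within two days of each other, using separate kits, and record antibiotics, raw feeding and travel.

When a sample arrives, give it a coded ID, refrigerate it and plate within 24 hours on MacConkey or chromogenic agar, overnight at 37 °C. Freeze some stool too. Pick five colonies, covering different appearances, restreak, and confirm by uidA PCR or MALDI-TOF. Store each at −80 °C in broth with 20% glycerol. If resistance matters, add an ESBL plate and label those isolates separately.

One owner and one dog per household gives about 400 isolates. Sequence them all if affordable. Otherwise, use Clermont phylogrouping plus ERIC-PCR to choose one of each type per sample, perhaps 150 to 200 altogether. Five colonies will miss rare strains, so your sharing estimate will be a minimum.

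For sequencing, the usual submission is column-purified genomic DNA, roughly 30 to 50 µl at 20 ng/µl measured by Qubit, in 10 mM Tris, shipped cold in well-sealed plates. Confirm requirements when getting the quote, since many providers will extract from cultures. Include a spreadsheet of isolate ID, household, host, date, well and concentration, without personal details. Request Illumina 150-base paired reads at about 50-fold coverage, with raw FASTQ files, assemblies, sequence types, resistance genes and SNP distances returned. Check that analysis is included in the price.

Define sharing beforehand. About ten SNPs or fewer is a reasonable starting point, checked against distances between households, though a match won't show who passed it to whom. By week four, send a few pilot isolates through the whole process so there is time to fix problems.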